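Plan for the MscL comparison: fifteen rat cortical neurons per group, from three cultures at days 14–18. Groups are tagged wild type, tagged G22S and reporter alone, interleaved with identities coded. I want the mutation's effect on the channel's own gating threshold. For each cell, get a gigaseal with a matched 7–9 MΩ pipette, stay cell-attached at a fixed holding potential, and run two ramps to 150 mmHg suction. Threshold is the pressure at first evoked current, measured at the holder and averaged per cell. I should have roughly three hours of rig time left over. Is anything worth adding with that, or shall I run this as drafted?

Suppose G22S opens at lower suction than wild type. What besides easier gating would produce that? Coding and interleaving guard against scoring bias and drift, matched pipettes limit differences in tip size, and the reporter group shows whether native currents or seal leaks could pass for MscL.

However, the channel senses bilayer tension, and you are measuring pressure. In a cell-attached patch, the cortex bears some of the load and constrains membrane curvature. If days of expressing a more easily opened channel alter that support, the groups could differ partly through cell mechanics. Reporter cells cannot reveal this, since they contain no MscL to sense it. Channel number matters too, because a patch with more channels tends to show its first opening earlier.

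What if the thresholds matched, or many patches stayed silent to 150 mmHg? The mutation might do little, but the cortex could equally be shielding both variants, particularly in small patches that already need strong suction. More cell-attached recordings would carry the same ambiguity.

Could imaging supply the tension? The dome inside a 7–9 MΩ pipette would be difficult to resolve, and its curvature would not reveal the cortex's share of the load. Excision addresses that share more directly, removing much of the cytoskeletal support while using a seal you already have. Three hours across 45 cells allows about four minutes each, although some patches will be lost.

I would spend the time pulling each patch inside-out after its two ramps and repeating them at a matched transmembrane voltage. From those same traces, use the maximal current to estimate channel number where the response saturates, so that you can compare similarly populated patches.

If the shift persists after excision at comparable channel numbers, report it as good evidence of a relative change in the channel's own threshold. If it disappears, treat the cell-attached difference as dependent on cellular context or expression. If it emerges only after excision, favor the excised comparison, since the cell was probably masking it.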